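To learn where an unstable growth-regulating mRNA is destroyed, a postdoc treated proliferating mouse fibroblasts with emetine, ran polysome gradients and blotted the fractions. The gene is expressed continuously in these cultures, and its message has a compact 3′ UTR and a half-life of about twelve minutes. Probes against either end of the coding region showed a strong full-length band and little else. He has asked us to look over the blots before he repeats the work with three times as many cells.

More cells will brighten everything without improving the ratio of fragments to intact message. That ratio is low because the gene keeps replacing each molecule that decays, and emetine alone does not stop it.

The useful change is to block transcription for one half-life before arresting the ribosomes. He should give 5 µg/mL actinomycin D for twelve minutes, add 100 µg/mL emetine to the same medium, and collect the cells after another ten. The surviving full-length fraction is about 2^(−t/12), with t in minutes. Twelve minutes therefore leaves half, while forty-eight would leave only about 6%.

On the new blots, he should look in the polysome lanes for shorter species that the 3′ probe detects and the 5′ probe misses. These would indicate degradation following behind ribosomes, although their deliberately raised abundance would not reflect untreated cells.

The doses are borrowed from Drosophila cells and need checking in fibroblasts. He should include a six-minute interval and an emetine-only dish, choose the best fragment ratio with usable signal, and confirm that actinomycin D leaves the polysome absorbance trace unchanged.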